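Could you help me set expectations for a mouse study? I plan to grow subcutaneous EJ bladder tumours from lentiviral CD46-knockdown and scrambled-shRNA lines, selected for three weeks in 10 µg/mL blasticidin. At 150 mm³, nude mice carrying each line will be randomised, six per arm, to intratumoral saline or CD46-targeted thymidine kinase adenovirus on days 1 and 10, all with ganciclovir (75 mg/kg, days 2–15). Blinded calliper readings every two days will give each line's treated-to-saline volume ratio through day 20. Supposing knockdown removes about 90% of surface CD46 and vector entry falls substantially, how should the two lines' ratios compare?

The straightforward expectation is that the scrambled line will have the lower treated-to-saline ratio, with the knockdown line closer to 1. Less entry means fewer cells expressing thymidine kinase and less ganciclovir activation. The gap should open over the first week or two and be clearest after the second injection.

The main thing that could undo this is loss of knockdown in mice, where there is no blasticidin. However, the shRNA cassette is integrated and passes to daughter cells, and three weeks of selection should have removed untransduced cells. Erasing the contrast would take widespread silencing or a takeover by CD46-high cells before dosing. Some drift is possible, but wholesale reversal over several weeks is unlikely. Any modest effect of knockdown on growth itself is largely handled by starting at the same volume and comparing each line with its own saline arm, which also receives ganciclovir.

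The loss of response need not be proportional to the loss of receptor. Residual entry at high local vector concentrations, together with bystander killing, will probably leave some benefit in knockdown tumours. With six mice per arm, a small gap could be hard to resolve, so test the line-by-treatment interaction on log volumes.

The straightforward expectation holds: you should see stronger suppression in scrambled tumours and a weaker response, with a ratio nearer 1, in knockdown tumours.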